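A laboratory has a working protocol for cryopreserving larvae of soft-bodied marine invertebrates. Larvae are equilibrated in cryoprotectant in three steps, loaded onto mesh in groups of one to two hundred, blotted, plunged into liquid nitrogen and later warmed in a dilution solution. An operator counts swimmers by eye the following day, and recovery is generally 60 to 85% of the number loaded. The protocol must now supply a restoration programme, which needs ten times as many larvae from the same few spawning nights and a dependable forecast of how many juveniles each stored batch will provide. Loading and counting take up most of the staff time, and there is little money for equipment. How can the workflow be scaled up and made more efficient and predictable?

I would keep the cryoprotectant chemistry and mesh format, load by volume, count from photographs, and forecast from test meshes reared through to juveniles. Run more meshes in parallel before trying bigger loads, because extra mass slows cooling and warming.

For loading, concentrate the larvae, keep them gently mixed and count three aliquots to establish density. Dispense about 150 per mesh with a wide-bore pipette, rechecking periodically because larvae float or sink. Move them through the three baths in baskets made from plastic pipe and nylon mesh, ideally on the freezing mesh itself. Start with racks of four to six, staggered so that exposure times stay unchanged, with one person equilibrating and another blotting and plunging. Use plenty of warming solution so successive meshes don't chill it.

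Replace live counting with a phone on a fixed stand. Photograph each loaded mesh for counting later, and film recovered larvae for a few seconds in a shallow dish. Free software such as Fiji can count them, once checked against about twenty manual counts. Count only normally shaped, forward swimmers, and record size too. Vitrified coral larvae can apparently break into pieces that swim like small larvae, inflating recovery even when it is below 100%. To check your species, estimate volumes from length and width for about 100 swimmers and 100 unfrozen siblings. If the swimmers are much smaller, treat recovery as an upper bound on survival, and don't assume they will settle as well as unfrozen larvae.

For forecasting, define a batch as one cross, night and solution preparation. Warm three to five meshes from across each run, and measure recovery, settlement and survival to the age the programme needs, alongside unfrozen siblings. Multiply these through: 10,000 larvae at 70% recovery, 40% settlement and 50% subsequent survival would give 1,400 juveniles. Those last two rates are only illustrative and may vary more than recovery, so quote a range, commit to its lower end and update it with actual yields.

Before spawning, rehearse with blank meshes, prelabel everything and confirm nitrogen, storage and nursery capacity. Trial the new workflow beside the old at two or three times present output. If racks reduce recovery, keep bulk equilibration but plunge singly. Split each batch between two dewars if you can.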